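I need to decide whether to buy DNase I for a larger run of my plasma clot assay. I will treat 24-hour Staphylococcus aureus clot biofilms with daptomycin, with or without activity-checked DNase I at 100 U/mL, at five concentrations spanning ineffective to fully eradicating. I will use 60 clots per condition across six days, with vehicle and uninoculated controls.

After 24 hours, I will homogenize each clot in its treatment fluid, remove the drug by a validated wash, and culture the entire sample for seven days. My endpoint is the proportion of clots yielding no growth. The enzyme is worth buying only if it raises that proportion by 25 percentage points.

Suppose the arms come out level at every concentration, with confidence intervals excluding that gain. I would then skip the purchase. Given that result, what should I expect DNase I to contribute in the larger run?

A level result would mislead me only if something in the assay hid a real gain in eradication. DNase I can release living cells from a clot and break up clumps, which would distort colony counts or make a rinsed clot look cleared. But I am homogenizing each clot in its own treatment fluid and culturing everything, so a survivor counts wherever it ends up. The validated wash deals with daptomycin carryover, and seven days gives injured cells time to grow.

The enzyme preparation may also bring calcium, which strengthens daptomycin, and traces of protease, which could loosen fibrin. I would expect either to favor the DNase arm. They would complicate the explanation of a benefit, but are unlikely to conceal one. Digested DNA could feed the bacteria or release bound cations, though any such effect belongs to the treatment I would be buying.

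Activity in a tube does not guarantee activity in a clot. Actin released from platelets can inhibit DNase I, and fibrin may hold the biofilm together even after its DNA is cut. S. aureus also secretes its own nuclease, perhaps leaving little for mine to do. I could not tell these explanations apart, so I could not claim that extracellular DNA is unimportant. Each would apply equally in a larger run with the same plasma, strain and enzyme dose, however, so none changes the purchase.

The arms must agree where nothing is cleared and where everything is, but my series also samples the range between those ends. A benefit could conceivably fall between two neighboring concentrations, yet it would not help me at the ones I use. Sixty clots per condition over six days makes one odd batch an unlikely explanation, and the intervals would already exclude the gain I need.

I should therefore expect DNase I at 100 U/mL to add little or nothing to the proportion of sterile clots. A modest benefit remains possible, but I would be quite confident that it falls short of 25 points under these conditions. I would skip the purchase.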